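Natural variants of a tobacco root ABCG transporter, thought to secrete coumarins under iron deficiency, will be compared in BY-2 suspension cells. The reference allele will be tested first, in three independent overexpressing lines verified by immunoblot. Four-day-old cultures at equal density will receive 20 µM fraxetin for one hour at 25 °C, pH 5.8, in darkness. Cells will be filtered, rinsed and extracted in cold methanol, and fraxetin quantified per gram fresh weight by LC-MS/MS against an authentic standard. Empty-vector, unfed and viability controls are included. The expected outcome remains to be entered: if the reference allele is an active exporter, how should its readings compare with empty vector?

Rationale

An active exporter should lower the cytosolic concentration of its substrate, which suggests less fraxetin in the overexpressing lines. That expectation holds only if fraxetin enters the cells, pumping competes with its other fates, and the retained material is still fraxetin at extraction.

Entry is unlikely to be limiting. At pH 5.8 this small phenol is mostly uncharged and should cross the plasma membrane within the hour. Its catechol group can oxidise, but acidity and darkness restrain that loss, which should be similar across lines. Endogenous coumarins are also a minor concern, since unfed cells reveal the background and LC-MS/MS distinguishes fraxetin from scopoletin.

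Metabolism is harder to dismiss. Tobacco cells readily glucosylate hydroxycoumarins and store the products in the vacuole, beyond the reach of a plasma membrane pump. An hour at 25 °C could convert most incoming fraxetin to fraxin or related glucosides. Cold methanol will extract these intact, but their masses and retention times differ from the standard, so they will go uncounted. The reading would then represent a small residual pool, mixed with wall-bound compound and sensitive to leakage during rinsing. Export could substantially reduce accumulation while barely moving that number. Moreover, if conjugation drains the medium, even exporting cells could eventually trap nearly the whole dose, making the totals converge. Neither immunoblots nor viability controls would expose this.

The expected outcome to enter is therefore lower total fraxetin, free plus conjugated, than in empty vector while uptake is still proceeding. Free fraxetin at one hour is likely to be low in every line, with a real risk of no resolvable difference despite an active transporter. Confidence in substantial conjugation is fairly high, although its speed in these cultures is uncertain. Two precautions follow: quantify each extract with and without β-glucosidase hydrolysis, and add a harvest at about ten minutes, before much of the dose is likely to have been consumed.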